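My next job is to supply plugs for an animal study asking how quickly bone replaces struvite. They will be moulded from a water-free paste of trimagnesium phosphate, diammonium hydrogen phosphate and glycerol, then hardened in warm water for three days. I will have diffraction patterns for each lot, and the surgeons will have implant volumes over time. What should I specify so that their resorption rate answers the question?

First I need plugs that actually contain struvite. My instinct is to order the finest powder, but at around 3.5 µm I would forfeit some nine tenths of it, gain dittmarite and have just as much starting material left. The surgeons would be timing the loss of a different cement.

Even coarse powder leaves dittmarite and substantial residue, so their rate must be reported alongside all three phase fractions. Moulded plugs need no fines for injection. I will specify a median near 13 µm and check each lot's pattern before releasing it.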